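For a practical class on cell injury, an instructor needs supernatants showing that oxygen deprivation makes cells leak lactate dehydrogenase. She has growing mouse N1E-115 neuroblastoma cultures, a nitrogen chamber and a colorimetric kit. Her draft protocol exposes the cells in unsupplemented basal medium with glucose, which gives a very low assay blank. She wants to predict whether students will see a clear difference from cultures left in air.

They may see almost none. Leakage follows injury, and injury apparently requires ATP demand to outrun glycolysis. Serum raises demand by stimulating translation, so omitting serum, or inhibiting translation, should spare the cells.

She should therefore keep 10% serum before exposure and in the deoxygenated medium, subtracting a cell-free blank to correct the background.

Support comes from one line, and results elsewhere vary: some non-neuronal tumour cells fare worse in hypoxia without serum. Before class, she should try both media, with and without oxygen, for 24, 48 and 72 hours.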